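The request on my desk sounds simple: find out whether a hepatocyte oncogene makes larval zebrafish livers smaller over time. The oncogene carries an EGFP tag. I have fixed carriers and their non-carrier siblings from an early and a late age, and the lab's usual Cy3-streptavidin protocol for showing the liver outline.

Streptavidin needs endogenous biotin, and disturbed hepatocytes can stop staining, as happens with UHRF1 overexpression by day 7. I could mistake an unstained liver for a missing one, so I will image both channels. If carriers lose Cy3, I will trace them by EGFP and siblings by Cy3. First, though, I must trace carriers both ways at an age when both signals show, and confirm that the area ratio stays near one across liver sizes. That cannot prove later agreement, so I will also check some older livers anatomically.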